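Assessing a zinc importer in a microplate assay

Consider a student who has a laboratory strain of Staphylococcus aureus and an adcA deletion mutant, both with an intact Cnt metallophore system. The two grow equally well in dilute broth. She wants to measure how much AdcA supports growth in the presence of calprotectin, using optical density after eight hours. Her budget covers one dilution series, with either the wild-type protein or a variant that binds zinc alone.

She should buy the wild type. Although the variant binds half as much zinc, it can create an adcA defect absent under native calprotectin, probably because the metals it leaves free impede zinc uptake through Cnt. It therefore tests a different metal environment.

Using doses from harmless to strongly inhibitory, she should calculate each strain's R, its blank-corrected density with protein divided by that without, and report 1 − R(mutant)/R(parent) per dose. Evidence for the variant effect is limited, and establishing its size in her strain would require both proteins.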